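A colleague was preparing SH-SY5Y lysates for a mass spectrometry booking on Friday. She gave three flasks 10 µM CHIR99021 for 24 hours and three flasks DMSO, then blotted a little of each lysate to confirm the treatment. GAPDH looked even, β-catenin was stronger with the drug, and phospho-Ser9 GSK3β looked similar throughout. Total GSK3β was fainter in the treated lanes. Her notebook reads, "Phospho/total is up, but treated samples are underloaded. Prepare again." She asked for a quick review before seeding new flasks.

She should keep these lysates. Even GAPDH argues against underloading, and CHIR99021 can reduce GSK3β protein as well as block its activity, including in this line at this dose and duration. Fresh flasks could easily fail her check for the same reason.

Her ratio also needs another look. Halving total protein under an unchanged phospho band doubles the ratio without adding any phosphorylated protein. She should report both components and leave Ser9 out of the decision, because the drug acts without it.

For each target separately, she should calculate (band/GAPDH) in treated cells divided by (band/GAPDH) in matched DMSO cells. A batch passes when loading is comparable and β-catenin rises beyond the variation among vehicle replicates. There is no universal cutoff, so hers should come from several independent pilot batches, ideally confirmed by AXIN2 induction. It should pass those batches and fail vehicle-only comparisons.

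The protocol should state that lower total GSK3β is acceptable. It should not demand a decrease without local validation, since the fall is not universal and has no established typical size.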